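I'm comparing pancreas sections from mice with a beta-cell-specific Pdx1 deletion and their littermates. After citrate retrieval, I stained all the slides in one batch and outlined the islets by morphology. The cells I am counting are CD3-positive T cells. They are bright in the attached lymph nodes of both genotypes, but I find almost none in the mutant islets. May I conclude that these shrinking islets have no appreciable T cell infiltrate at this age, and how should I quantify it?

Yes, that reading is sound, and your present stain will do. A near-zero count becomes suspect when the mutation could reduce the marker within the cells being counted. Had you been counting beta cells by insulin, for instance, losing PDX1 could have left living cells too faint to score, and you would have needed to establish detection in mutant tissue first.

Here the deletion is confined to beta cells, while the marker belongs to T cells, whose CD3 does not depend on PDX1. The mutant lymph nodes also show that you readily detect the very same cell type in the same animals.

Sample sections at regular intervals through each pancreas and score them without knowing the genotype. Count nucleated CD3-positive cells within the islet outlines using one threshold, and tally cells at the islet border separately. Divide by islet area, since the mutant islets are smaller, and summarize each mouse as one value. If the full count agrees with what you have seen, report no appreciable T cell infiltration at the age examined.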